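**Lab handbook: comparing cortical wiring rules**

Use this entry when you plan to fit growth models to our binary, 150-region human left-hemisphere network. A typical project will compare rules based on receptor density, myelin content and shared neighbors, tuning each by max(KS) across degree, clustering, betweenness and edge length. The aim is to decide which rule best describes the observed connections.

1. Simulate 100 binary networks per fitted rule, preserving nodes and edge count, because runs vary. Record max(KS) as a measure of distributional similarity.
2. Compute Spearman's correlation between simulated and observed regional degrees. This is essential because KS discards region identity, so a winning model can have the wrong hubs.
3. Report the proportion of observed edges recovered and of simulated edges that are false, below 30, at 30–90 and above 90 mm. Well-scoring models can miss over 90% of long edges within a hemisphere, and a pooled figure obscures this.
4. Fit two baselines: distance alone, and similarity across 20 random maps smoothed with five rounds of neighbor averaging. Smooth noise can score as well as biological features, so receptors and myelin need this comparison.
5. Calculate max(KS), Jaccard edge overlap and degree correlation between real individuals at our parcellation and density. This shows how much agreement is realistic.
6. Present everything in one table, so that nobody reads the score alone. Advance as candidate wiring rules only models whose placement exceeds the baselines and nears that between individuals.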